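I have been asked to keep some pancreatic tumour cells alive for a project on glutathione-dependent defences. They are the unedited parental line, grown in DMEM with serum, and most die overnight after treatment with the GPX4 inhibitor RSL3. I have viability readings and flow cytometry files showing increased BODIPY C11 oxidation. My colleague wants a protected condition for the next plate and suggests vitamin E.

Could an antioxidant miss the cause of death? It would worry me in GCLC-null cells, which mostly undergo apoptosis without accumulating lipid peroxides. To clone those, I would use freshly dissolved 3 mM reduced glutathione together with 100 µM β-mercaptoethanol.

My cells still have GCLC, though, and blocking GPX4 has oxidised their lipids. That points to ferroptosis, so my colleague's suggestion stands. I will start with 10 µM vitamin E alongside RSL3. Labs do not all see the same responses, so I will verify that oxidation falls and survival recovers.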